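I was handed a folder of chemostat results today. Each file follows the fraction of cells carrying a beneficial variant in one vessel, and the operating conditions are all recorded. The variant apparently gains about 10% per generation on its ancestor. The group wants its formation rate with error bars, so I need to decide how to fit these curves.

Sweep timing reflects both mutation supply and vessel dynamics, so dynamics I omit can distort my rate. With selection this strong, Wright–Fisher should recover fitness yet overshoot the rate roughly three- to fivefold, even with matched effective population size and a beautiful fit. I'll instead fit a stochastic chemostat model covering nutrient-dependent division, washout and mutation from inoculation onward. Evidence for that factor is slim, so before using any Wright–Fisher rate, I'll fit chemostat simulations with known rates and divide by the estimated-to-true ratio I find.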